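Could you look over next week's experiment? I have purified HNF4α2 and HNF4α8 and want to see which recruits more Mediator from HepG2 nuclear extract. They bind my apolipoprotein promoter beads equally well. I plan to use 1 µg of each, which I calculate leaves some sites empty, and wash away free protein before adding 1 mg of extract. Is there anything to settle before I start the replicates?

Settle each isoform's dose first. Your 1 µg could suit one and overshoot the other, reversing their ranking. Coactivator capture can drop with added factor despite empty sites and a prior wash, and equally good DNA binders may need several-fold different amounts. How widely this occurs is uncertain, but a pilot will answer it for your proteins.

Pick an established coactivator of both, other than Mediator, as your reference. Lock in all other conditions, then take a twofold dilution series of each isoform, from 4 µg down to about 0.06 µg, through extract incubation and every wash. Include a tube without HNF4α. Blot for the reference, another known coactivator, an epitope both isoforms carry, and an independently binding loading control.

Keep the lowest dose that nearly maximizes the reference above background for each isoform, making sure the other coactivator comes down well too. Go further if the best dose is your first or last.

Now run three independent Mediator pulldowns on one gel. Show absolute recovery alongside (Mediator − no-factor background) / HNF4α remaining after washing. Test any difference at flanking doses and by chromatin immunoprecipitation.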